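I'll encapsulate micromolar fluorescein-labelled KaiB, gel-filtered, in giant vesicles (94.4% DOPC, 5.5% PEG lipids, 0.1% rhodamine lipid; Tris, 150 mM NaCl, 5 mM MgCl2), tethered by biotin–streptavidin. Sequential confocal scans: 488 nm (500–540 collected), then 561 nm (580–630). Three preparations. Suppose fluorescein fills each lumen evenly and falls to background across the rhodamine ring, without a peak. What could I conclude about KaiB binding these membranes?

Protein accumulating on the inner leaflet would give a fluorescein peak coinciding with the rhodamine ring. An even lumen that simply falls to background at the ring is the profile expected of soluble protein. Gel filtration makes it reasonable to assign that fluorescence to labelled KaiB, since free dye has been removed.

Could the tag sticking to lipid, or rhodamine leaking into the green channel, mislead me? Both would add signal at the membrane, so they would matter if I saw a rim. Here there is none to explain, and neither would erase a real one. Sequential excitation and collection at 500–540 nm also leave very little opportunity for rhodamine bleed-through. Neither calls for another control.

The lumen sets the detection limit. At 1 μM there are about 600 molecules per cubic micrometre, so with roughly 0.3 μm lateral resolution, a bound population of the order of a hundred molecules per square micrometre would be needed to stand out, and proportionally more at higher concentrations. Sparse or fleeting contacts would go unseen, but substantial recruitment would be clear.

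With the same profile in all three preparations, I can conclude that labelled KaiB stays distributed through the lumen and shows no detectable binding to these DOPC/PEG-lipid membranes, at this concentration in Tris with 150 mM NaCl and 5 mM MgCl2.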